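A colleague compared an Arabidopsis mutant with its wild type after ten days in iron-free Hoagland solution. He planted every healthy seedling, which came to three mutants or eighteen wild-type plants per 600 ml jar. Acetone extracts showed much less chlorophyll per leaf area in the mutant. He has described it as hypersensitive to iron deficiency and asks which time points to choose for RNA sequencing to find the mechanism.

Repeat the comparison at equal volume per plant before sequencing anything. Use one plant per 400 ml in replicate jars, with normal manganese and zinc and matching iron-supplied controls. Iron-starved roots take up both metals, which appear to worsen yellowing, and each mutant had six times the wild type's supply (200 ml against about 33 ml). Crowding alone could therefore have kept the wild type greener, and expression differences would confound genotype with density. Choose time points only if the mutant is still paler under matched conditions.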